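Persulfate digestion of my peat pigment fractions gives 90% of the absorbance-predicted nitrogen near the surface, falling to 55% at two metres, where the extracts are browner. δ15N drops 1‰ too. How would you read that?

My first reading is that absorbance overestimates pigment at depth, because brown humic material and degradation products absorb there too. The 1‰ shift could then be real, or reflect contaminating nitrogen.

However, that material also consumes persulfate, and incomplete oxidation can give isotopically light nitrate, so don't interpret the trend yet.

Redigest a deep fraction at full and quarter loading with the same amount of reagent, including blanks and an aliquot spiked with pigment standard. If yield and blank-corrected δ15N rise at lower loading, oxidant was limiting, so use less sample. If they hold steady and the spike is recovered, the prediction is at fault, so quantify by HPLC.

Either way, repurify one deep fraction. If the shift survives cleanup with good recovery, I'd believe it.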